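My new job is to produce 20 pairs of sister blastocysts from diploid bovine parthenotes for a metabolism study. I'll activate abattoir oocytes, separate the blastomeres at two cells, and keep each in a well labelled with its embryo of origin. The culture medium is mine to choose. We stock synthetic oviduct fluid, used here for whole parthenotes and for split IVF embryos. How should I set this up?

Losing track of sisters is the obvious hazard, but the labelled wells deal with it.

I'm less comfortable that both precedents cover only half of my procedure. Two individually harmless changes can be harmful together, and observing them separately won't reveal it. If I assume that oviduct fluid suits activated, halved embryos because it suits activated ones and halved ones, I may collect far too few oocytes.

In mice, separated parthenote blastomeres can largely fail in KSOM(aa), although it supports intact parthenotes and split fertilized embryos. The recommended starting point there is a commercial single-step human IVF medium, such as SAGE 1-Step. With one laboratory's evidence and no known cause, that gives me a reason to check cattle, but no assurance about which medium they need.

So I'll divide split parthenotes from shared activations among oviduct fluid, a commercial bovine medium and SAGE, about 25 pairs each, on our normal bovine schedule. Whole parthenotes will run alongside. I'll choose by the fraction of pairs forming two blastocysts, and calculate my oocyte order from its lower confidence bound.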